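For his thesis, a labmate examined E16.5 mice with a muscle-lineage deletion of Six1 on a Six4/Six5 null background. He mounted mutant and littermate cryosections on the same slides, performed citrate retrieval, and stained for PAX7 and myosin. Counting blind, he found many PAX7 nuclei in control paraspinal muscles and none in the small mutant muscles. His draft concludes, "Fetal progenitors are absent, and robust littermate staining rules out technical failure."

The conclusion goes beyond the controls. Sharing a slide equalizes processing, but the genotypes may still differ in PAX7 per cell. With upstream regulators deleted, a reduced population of dim progenitors can read as zero beside a perfect littermate.

The most useful next step is to restain mutant muscle with cold acetone. He should rehydrate sections in PBS, immerse them in −20°C acetone for 10 minutes and let them air-dry for another 10. Blocking follows, for 1–3 hours in 5% horse serum and 0.5% Triton, then overnight primary at 4°C and 45–60 minutes of secondary at room temperature.

The support for acetone is qualitative and may not extend to his genotype. He should therefore run it with and without prior citrate, beside citrate-only and no-primary sections. The condition that best resolves specific mutant nuclei should be used for all animals, with counts expressed per muscle area.

If he still finds nothing, he needs to demonstrate detection in younger mutants and examine MYOD, myogenin or a lineage reporter. Meanwhile, the draft can say only that this protocol detected no PAX7-positive cells.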